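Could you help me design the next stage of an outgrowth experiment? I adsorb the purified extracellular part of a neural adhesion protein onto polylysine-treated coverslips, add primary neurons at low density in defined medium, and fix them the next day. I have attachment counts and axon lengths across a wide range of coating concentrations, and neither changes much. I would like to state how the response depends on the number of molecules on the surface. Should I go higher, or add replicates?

I would change the surface first. Glass can support substantial attachment and axon growth within a day, even with few cells and no serum, apparently because the cells lay down proteins of their own. Your molecule could be active and still add little to that baseline. Leaving out polylysine will not remove the background, and replication will only measure it more precisely.

1. Run bare glass and polylysine alone beside your current coating. Findings differ between labs and the shed-protein explanation is an inference, so see how much background your cells produce.
2. Obtain glass carrying hexagonal arrays of roughly 5 nm gold dots, made by block copolymer micelle nanolithography. Inspect each batch by electron microscopy.
3. Choose spacings that begin near the protein's native membrane density and widen until attachment fails. With one molecule per dot, density per µm² is 1.155 × 10⁶/d², where d is in nanometers. Spacings of 30, 55, 70, 85 and 140 nm cover about 1,300 down to 60 molecules/µm².
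4. Cover the glass between the dots with polyethylene glycol (PEG) silane. This step matters most, because it leaves your protein as the only foothold.
5. Bind a thiol-nitrilotriacetic acid linker to the gold and charge it with nickel.
6. Apply ectodomain bearing a His tag at its membrane-proximal end, which orients it as on a cell. Use 1 µg/mL in PBS overnight at 4°C, wash five times for 15 minutes each, and plate.
7. Confirm that PEG-only glass holds essentially no cells and that immunostaining, cells and axons end where the pattern ends. Include laminin to show that the neurons can grow.
8. Graph attachment and axon length individually, adding spacings around any threshold or dip.

Your axons may be no longer than on glass. Growth on an otherwise nonadhesive surface still shows that the protein suffices. If you cannot get patterns, accept an alternative only when its ligand-free version stays cell-free for the entire culture.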